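A rule fitted to one class of things treats that class's rates as universal, so its predictions lean toward the original.

In two-photon microscopy, many dyes bleach with the cube of laser power. For unknown reasons, fixed DAPI, a DNA stain, follows at most the square near 590 nm. The customary rule exaggerates its fading.

In bacteria, genes copied early in replication are temporarily overrepresented. Speeds taken from other species predict little excess in a slow grower, yet one copy can read as one and a half, probably because replication is slow too.

**Exercise**

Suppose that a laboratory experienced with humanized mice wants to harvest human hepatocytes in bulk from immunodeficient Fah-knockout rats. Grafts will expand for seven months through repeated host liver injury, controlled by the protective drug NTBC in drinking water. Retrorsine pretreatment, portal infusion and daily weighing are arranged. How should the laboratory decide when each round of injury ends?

**Solution**

The tempting answer is the mouse rule of waiting for weight loss. Like the exponent and the replication speed, it hides a rate, here the rate of decline. Rats happen to be much faster, surviving withdrawal for about ten days instead of four to eight weeks. Most would die before harvest.

Because weight reports rat liver injury unreliably, each round should end on a preset day, even when NTBC is merely reduced. Use seven days at 0.2 mg/L, then four at 5 mg/L, beginning one week before transplantation. With nine-day rounds, expect half to die. Confirm tolerance in untransplanted colony mates, and let clinical signs shorten a round but never lengthen it.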